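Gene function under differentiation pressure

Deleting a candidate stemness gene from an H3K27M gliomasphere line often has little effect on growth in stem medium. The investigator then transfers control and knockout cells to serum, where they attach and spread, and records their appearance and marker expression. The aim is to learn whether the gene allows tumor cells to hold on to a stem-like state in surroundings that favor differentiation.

The informative response comes late. Both genotypes initially flatten and lose many cells, so a two-week comparison can miss the gene's role. Seed one million cells per T25 and continue in 10% serum for at least four to five weeks, retaining floating cells at feeds. Then count re-emerged floating spheres, which may appear in controls alone. Assay spheres and adherent cells separately, because adherent controls can silence the gene and resemble knockouts. Few lines have been characterized and some never regrow spheres, so establish the timing with controls first.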